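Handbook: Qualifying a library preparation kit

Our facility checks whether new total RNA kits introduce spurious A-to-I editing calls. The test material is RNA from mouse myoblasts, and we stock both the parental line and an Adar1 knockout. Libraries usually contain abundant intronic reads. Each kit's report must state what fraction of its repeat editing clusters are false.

Use cells lacking both ADAR1 and ADAR2 as the blank. ADAR2 can preserve a large minority of repeat editing in an Adar1 knockout, so a kit that captures introns well would otherwise look error-prone.

1. Prepare parental, single knockout and double knockout libraries with each kit, so that they share its artifacts.
2. Define clusters in pooled parental replicates, joining same-type mismatch regions within 100 nucleotides. Start with a five-site minimum to suppress scattered errors.
3. Measure E = G/(A+G) at reference adenosines in those regions for every genotype. Exclude thinly covered regions, because missing reads cannot demonstrate lost editing.
4. Score a cluster as real if its double knockout E is at most 15% of parental E, false if essentially unchanged, and otherwise ambiguous. The single knockout plays no part in this score, because it measures only ADAR1 dependence.
5. Call clusters afresh in both knockouts, since other labs' experience is inconsistent and myoblasts may retain little editing. An excess of A-to-G over C-to-T and G-to-A reveals surviving activity, and should be absent from the blank.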